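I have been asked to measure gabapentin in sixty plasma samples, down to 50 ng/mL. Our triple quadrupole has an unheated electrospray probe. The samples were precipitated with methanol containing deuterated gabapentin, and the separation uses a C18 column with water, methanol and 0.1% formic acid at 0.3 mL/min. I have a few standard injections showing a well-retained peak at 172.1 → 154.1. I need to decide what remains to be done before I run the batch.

A hasty result would treat clean standards as proof of performance in plasma, and could miss suppression or interference near 50 ng/mL. That is where my effort needs to go.

Is the precursor right, though? Small polar amines sprayed from acetonitrile-rich eluent through an unheated probe can appear almost entirely as an acetonitrile adduct, 41 units above [M+H]⁺. More nebulizing gas or faster flow can then drain the protonated ion, and the adduct may be the better quantifier. But that requires acetonitrile, and both my eluent and my extracts are made with methanol. I have no reason to develop a transition from m/z 213. I will keep 172.1 and proceed normally.

1. I will tune the gases, temperatures and collision energy for the best signal-to-noise ratio from [M+H]⁺ at my working flow, then fix those settings.
2. I will add 172.1 → 137.1, because the existing transition is a water loss and may be less selective. The one that performs better in plasma will quantify, and the other will confirm.
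3. I will monitor the protonated internal standard and inject blank plasma from several donors to look for interference in every channel.
4. I will compare extracts spiked after precipitation with neat solutions, to see whether the internal standard corrects for matrix effects.
5. I will prepare plasma calibrators from 50 ng/mL to above the highest expected concentration and fit the analyte-to-standard area ratios. A blank after the top calibrator will test carryover.
6. I will run replicate controls across the range, requiring accuracy within ±20% and a CV of at most 20% at the lowest level.

If those checks pass, I will run the sixty samples on the protonated precursor, with controls spread through the batch.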